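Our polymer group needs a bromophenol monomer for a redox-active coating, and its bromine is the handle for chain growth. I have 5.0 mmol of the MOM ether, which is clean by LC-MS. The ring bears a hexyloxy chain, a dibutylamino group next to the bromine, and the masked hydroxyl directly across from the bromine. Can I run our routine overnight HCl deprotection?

HCl could cost you that handle, because such strongly activated rings can exchange bromine for hydrogen or chlorine. Match the acid to the halogen so that any bromine released can return.

Generate HBr by dripping 1.5 mL of acetyl bromide into your substrate in 50 mL of dry methanol at −60 °C. After 30 minutes, allow about 12 hours at room temperature, verify completion, and concentrate directly to the monomer's hydrobromide. These conditions have little precedent, so rehearse on a small sample. Judge it by LC-MS, since the chloro impurity has the same aromatic NMR splitting.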